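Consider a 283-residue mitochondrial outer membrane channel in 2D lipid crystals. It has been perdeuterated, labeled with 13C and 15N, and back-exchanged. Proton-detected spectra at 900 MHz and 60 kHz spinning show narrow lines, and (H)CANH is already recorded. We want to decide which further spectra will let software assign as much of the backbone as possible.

Each peak in the six standard 3D spectra reports one carbon and one amide. If k residues share an amide position, their CA and CO peaks allow k² pairings, of which only k are real. Near 280 residues, such overlap is common even with narrow lines, and each pairing may match several neighbors. Automation may therefore assign only about a quarter of the chain.

Two remedies follow. The first puts both carbons in one peak. The 4D (H)COCANH gives CO(i) and CA(i) at amide i, while (H)(CO)CACONH gives those same carbons at amide i+1. Matching them links the residues through a real pairing.

The second avoids carbon matching. The 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH give N(i−1) and N(i+1), respectively, at amide i.

Therefore, schedule the six plus one complete pair from the beginning, choosing the 4D pair if short trials show enough signal. Coverage may roughly double, with little gain from further spectra. Evidence for that estimate is limited, so rerun the assignment with and without the pair and verify the stretches by eye.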